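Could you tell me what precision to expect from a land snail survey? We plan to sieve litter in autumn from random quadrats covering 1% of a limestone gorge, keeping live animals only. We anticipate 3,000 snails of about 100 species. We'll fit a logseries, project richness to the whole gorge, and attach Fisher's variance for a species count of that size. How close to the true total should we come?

Less data go into your projection than your error formula assumes: it is evaluated for the whole, while you will examine a hundredth. Whenever uncertainty is calculated as though a projected quantity had been observed, the uncertainty of making the projection drops out. A thin sample then looks about as trustworthy as an exhaustive one.

Your snails would give a diversity parameter α near 20 and a total near 192 species. Fisher's variance levels off at α ln 2, so you would print a margin of about ±7. Yet some 92 of those species would never have reached your sieve, and their number depends on both chance and an estimated α.

At 1% coverage, the real standard error is about three to five times Fisher's, even for a perfect logseries. Recompute it from the observed species s, individuals n, sampled area a and gorge area A. Solve s = α ln(1 + n/α), and set ω = aα/n and S = α ln(1 + A/ω). With U = S − s, x = a/(a + ω) and X = A/(A + ω), use

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Expect a standard error near 14. Report roughly 192 ± 28 as your 95% interval, conditional on the logseries holding throughout the gorge.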